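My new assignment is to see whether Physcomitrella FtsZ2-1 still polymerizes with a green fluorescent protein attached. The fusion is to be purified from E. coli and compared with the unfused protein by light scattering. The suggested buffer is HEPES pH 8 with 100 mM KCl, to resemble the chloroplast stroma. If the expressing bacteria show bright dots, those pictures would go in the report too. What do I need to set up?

I need a buffer in which both proteins stay dissolved. Unfused FtsZ2-1 from E. coli aggregates at neutral or acidic pH and when salt goes up, and it makes filaments at pH 10 in 100 mM KCl. That doesn't tell me about pH 8 or the fusion, but clumping in either sample would contaminate my signal. Bright dots won't settle anything, because FtsZ2-1 can form inclusion bodies.

I'll begin both preparations in sodium-free glycine pH 9.5 with 150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Then I'll move 7.5 µM samples into HEPES pH 7 and 8 and glycine pH 9 and 10, at 100 and 300 mM KCl, with magnesium and glycerol constant. One additional pH 10 tube gets 100 mM NaCl instead.

After spinning without GTP, I'll measure what remains dissolved, compare GTP and GDP traces, and look for filaments by negative staining. If both behave at pH 8, I'll stay there. If the fusion fails everywhere, I'll reconsider its design. Otherwise I'll compare them in low salt at the lowest pH that suits both.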